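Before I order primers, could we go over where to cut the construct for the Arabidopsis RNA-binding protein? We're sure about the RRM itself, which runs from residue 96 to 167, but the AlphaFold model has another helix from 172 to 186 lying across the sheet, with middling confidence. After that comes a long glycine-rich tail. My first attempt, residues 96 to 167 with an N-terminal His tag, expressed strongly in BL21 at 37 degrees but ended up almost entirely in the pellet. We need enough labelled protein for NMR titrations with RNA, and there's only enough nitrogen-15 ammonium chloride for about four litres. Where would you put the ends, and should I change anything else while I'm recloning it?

I'd make 92 to 191. RRMs often have a C-terminal helix that covers hydrophobic residues on the sheet and sometimes contributes to RNA binding, so removing it could explain your pellet. These ends also leave a few spare residues on each side while omitting most of the tail. Order one extra reverse primer for 92 to 171, as a comparison in case the helix blocks binding.

Strong expression at 37 degrees could also be the whole problem, so I'd change the conditions too.

- Induce at an OD600 of 0.6 to 0.8 with 0.2 mM IPTG, overnight at 18 degrees, with your old construct alongside.
- Use a TEV-cleavable His-GB1 tag, or His-SUMO with Ulp1, to help solubility.
- Test 50 mL cultures in unlabelled M9, since LB yields can mislead. Then label one litre at 1 g/L ammonium chloride and check the HSQC before using more.
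- Wash the nickel column with 1 M NaCl to remove bacterial RNA, then cleave and gel filter. Aim for an A260/A280 near 0.6.

A 500 microlitre sample at 100 micromolar takes only about 0.6 mg, so one litre may cover several titrations. If everything stays insoluble, dissolve the pellet in 8 M urea and refold by dilution or dialysis, which often works for RRMs.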